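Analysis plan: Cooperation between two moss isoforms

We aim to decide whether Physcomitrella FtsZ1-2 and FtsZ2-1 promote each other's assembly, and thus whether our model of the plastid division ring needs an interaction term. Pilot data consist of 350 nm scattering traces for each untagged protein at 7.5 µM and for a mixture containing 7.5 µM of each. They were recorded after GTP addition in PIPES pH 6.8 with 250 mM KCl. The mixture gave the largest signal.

Scattering traces arise whenever large particles form, whether those are filaments or amorphous clumps. Near-neutral pH and elevated KCl each drive these isoforms out of solution, so an interaction term fitted to the pilot data could simply describe precipitation. We will replace those data before modelling.

New protein will be kept in glycine buffer at pH 9.5 from lysis. All measurements will use **sodium-free 37.5 mM glycine-KOH pH 10, 100 mM KCl, 5 mM MgCl₂ and 5% glycerol**, at 25 °C with 5 mM GTP. As evidence for these conditions is limited, a batch will qualify only if it stays in the supernatant without GTP and shows filaments by microscopy only with GTP.

The pilot mixture also held double the protein. We will therefore compare 3.75 µM of each isoform together against 7.5 µM of either alone, using independent preparations as replicates. Cooperation will be supported if the mixture consistently has a shorter lag than both. Amplitude will be secondary, because the isoforms scatter unequally.

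Fitted rates will be labelled as pH 10 values that may differ in plastids.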